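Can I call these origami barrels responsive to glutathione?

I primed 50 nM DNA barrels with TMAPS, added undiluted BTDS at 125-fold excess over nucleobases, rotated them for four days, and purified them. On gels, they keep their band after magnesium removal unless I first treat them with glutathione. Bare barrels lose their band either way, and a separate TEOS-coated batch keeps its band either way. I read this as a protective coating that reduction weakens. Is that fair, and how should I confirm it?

Yes, that is the right reading. The time to doubt a nominally degradable coating is when BTDS shared its reaction with TEOS. Even as the lesser ingredient, TEOS can leave a shell that glutathione cannot open, probably because it forms a network before much of the bulkier BTDS is incorporated.

In your experiment, TEOS went only into a separate control. BTDS had no such competitor, and it had the high dose and long reaction that it needs. You can keep your recipe and confirm it in the ordinary way.

1. Prepare a fresh batch. Multiply origami concentration by volume and by nucleobases per barrel, then use six times that amount of TMAPS and 125 times that amount of BTDS. Rotate for four days and purify.
2. Divide the batch in two. Give one half fresh 10 mM glutathione for three hours, and keep the other in matching buffer. Treat your bare and TEOS controls likewise.
3. Wash all the samples.
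4. Hold them in magnesium-free Tris-acetate-EDTA for at least three hours.
5. Run equal amounts on a gel. Only the bare barrels and the reduced BTDS barrels should lose their intact band.
6. If possible, inspect them by electron microscopy to make sure that a missing band reflects disassembly and not clumping or loss during washing.

The unreduced half tells you whether the coating protects, and the reduced half tells you whether glutathione removes that protection. The TEOS control shows whether your treatment would damage ordinary silica too.

Describe the outcome as a loss of protection on reduction, since much of the silica can remain even when the structure is no longer protected. Experience with these coatings is mixed from lab to lab, so repeat the check whenever you change the design or buffer.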